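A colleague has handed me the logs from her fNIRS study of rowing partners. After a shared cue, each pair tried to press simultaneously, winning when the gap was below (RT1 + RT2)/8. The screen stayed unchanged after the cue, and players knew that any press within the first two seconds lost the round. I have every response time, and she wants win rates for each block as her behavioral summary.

The usual approach is to count wins under (RT1 + RT2)/8, and its flaw is that two people reacting at full speed can meet that margin without coordinating. That matters whenever an immediate press can win. In such a game I would narrow the fast margins smoothly and warn players that speed makes things harder.

Here, though, pressing within two seconds loses, and nothing on the screen marks the end of that wait. The rowers have to time their own presses. The fast-response adjustment only alters RTs below 1.6 s anyway, so it would leave every eligible trial untouched.

I'll therefore score as planned. Early or missing presses count as losses, the remaining trials win if |RT1 − RT2| < (RT1 + RT2)/8, and I divide wins by trials in each block.

Slow presses get roomy margins, so raw gaps and RT distributions go beside those rates. Experience with these games is mixed across labs, so I'll also check that actual partners outscore rowers matched from different sessions.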